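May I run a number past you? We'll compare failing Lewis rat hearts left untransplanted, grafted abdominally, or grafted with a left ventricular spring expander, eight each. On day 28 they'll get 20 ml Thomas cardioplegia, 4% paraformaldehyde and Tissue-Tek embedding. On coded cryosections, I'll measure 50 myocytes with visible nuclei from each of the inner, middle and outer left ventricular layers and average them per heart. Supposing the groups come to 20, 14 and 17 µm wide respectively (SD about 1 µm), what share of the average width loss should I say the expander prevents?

I get a loss of 6 µm with grafting alone and 3 µm with the expander, so the question is whether those widths are comparable. Fixation and freezing alter cell dimensions, but all groups receive the same processing, and proportional shrinkage cancels in the ratio. Measuring at the nucleus and sampling the same layers also keeps the comparison consistent.

Could the spring change width simply by holding the wall stretched at fixation? At constant cell volume, 5% extra length would narrow a cell by roughly 0.4 µm. That would slightly understate protection, and could not create it. Conversely, producing the whole 3 µm advantage through contraction would require expander cells to be about a third shorter, which is implausible with the same cardioplegic arrest in every group.

I would say the expander prevents about 50% of the average myocyte width loss at day 28, calculated as (17 − 14)/(20 − 14). With eight hearts per group and a between-heart SD of 1 µm, a rough 95% confidence interval is 35 to 65%. I would give the three means alongside it and describe the result specifically as preservation of width relative to untransplanted failing hearts.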